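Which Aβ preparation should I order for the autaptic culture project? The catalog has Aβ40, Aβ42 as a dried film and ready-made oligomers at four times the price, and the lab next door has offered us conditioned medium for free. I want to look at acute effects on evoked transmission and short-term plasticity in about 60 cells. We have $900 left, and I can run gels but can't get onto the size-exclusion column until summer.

Order the Aβ42 film and make oligomers yourself. One milligram should cover 60 cells with small bath volumes, likely leaving money for scrambled peptide.

Dissolve HFIP-treated film to 5 mM in dry DMSO, dilute to 100 µM in cold phenol red-free F-12, and leave for 24 hours at 4°C. Spin at 14,000 g for ten minutes and use the supernatant that day. Low doses can raise release and higher ones lower it, but this varies between preparations, so pilot both 20 and 500 nM monomer equivalent. Use low-binding tubes and matched vehicle, especially as F-12 contains glutamate. Gels will check batch consistency, although SDS distorts oligomer sizes.

Ready-made oligomers are a fallback if your batches keep varying. Aβ40 forms oligomers less readily, and conditioned medium is better for later confirmation because it needs quantification and immunodepleted controls.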